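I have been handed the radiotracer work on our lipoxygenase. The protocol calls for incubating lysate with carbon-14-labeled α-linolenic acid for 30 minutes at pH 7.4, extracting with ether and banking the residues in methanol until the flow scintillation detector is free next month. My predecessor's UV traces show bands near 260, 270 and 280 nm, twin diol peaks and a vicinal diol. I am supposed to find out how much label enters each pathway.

A radioactive peak tells me where the substrate's carbon ended up, including through any reactions in the storage vial. Those diols suggest an allylic epoxide, and I cannot assume that it disappears in seconds like leukotriene A4. Some 15,16-epoxytriene apparently gets through this sort of incubation and extraction. A month in methanol could move its label into two equal 9-methoxy-16-hydroxy peaks, which I might book as a separate pathway.

The storage step therefore needs changing first. I will use minimal acid, dry the ether and evaporate it without warming. Most of each extract will go into about 1 mL of dry acetonitrile, under argon at −80°C, in an amber vial with a PTFE-lined cap. One portion will go into methanol, and I will run another immediately with UV detection. I need that fresh trace because aprotic storage is untested and survival has only been inferred for one enzyme system.

During reduction and esterification I must keep methanol contact short. Acidic aqueous eluents could open the epoxide too, so I will use silica with 0.7% isopropanol in hexane at 210 nm, followed by 5% at 270 nm. I expect the 13-hydroxide first, then any epoxy alcohol, the methoxy pair, the 15,16-diol and the 9,16-diols.

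Neither counts nor triene spectra will identify the adducts. I will collect peaks from an unlabeled parallel incubation for GC/MS as silylated methyl esters, looking for masses of 410 for adducts and 468 for diols. After hydrogenation, the predicted C9 fragments are m/z 201 for adducts and 259 for 9,16-diols.

If a 1:1 methoxy pair builds up only in methanol, I will flag it as an artifact and add its counts to those of the hydrolysis diols. I will not claim an epoxide from 9,16-diols alone, since double dioxygenation followed by reduction also produces them.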